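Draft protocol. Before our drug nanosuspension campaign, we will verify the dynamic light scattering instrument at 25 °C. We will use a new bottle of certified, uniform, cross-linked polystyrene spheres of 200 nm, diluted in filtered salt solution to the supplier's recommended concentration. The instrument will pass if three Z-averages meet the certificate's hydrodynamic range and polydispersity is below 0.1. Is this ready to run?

Comments. Multiple scattering is the usual concern, but the recommended dilution takes care of it. The decision also rests on an average, which can conceal parts that behave differently. Neurons firing at opposite points of a stimulus cycle, for example, can average out as unresponsive. In concentrated drug suspensions, fine crystals can dissolve and feed needles that the Z-average misses, probably through settling or sparse sampling, so microscopy must precede ranking.

That requires distinct populations within the sample. These spheres form one narrow population and cannot dissolve and recrystallise, which makes them the textbook case for a Z-average. Proceed as drafted.

1. Mix the standard gently and dilute it as directed.
2. Let it equilibrate at 25 °C in a clean cuvette.
3. Take three readings and apply your stated limits.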